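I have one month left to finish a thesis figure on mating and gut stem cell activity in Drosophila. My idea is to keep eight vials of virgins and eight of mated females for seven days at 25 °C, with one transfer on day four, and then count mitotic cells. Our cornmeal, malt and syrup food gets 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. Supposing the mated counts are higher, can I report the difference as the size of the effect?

You can if the vials stay clean, so check all sixteen daily and keep a film record for each group. One facility using your recipe repeatedly gets a mucous film on the food of virgin females. Because this probably adds to gut cell division, even a clear increase after mating could be an underestimate.

Start now to leave time for a second round. If film shows up, divide each group between ordinary food and food with Nipagin doubled to 3 g per litre of water, keeping solvent constant. The doubled recipe is feasible, and your comparison will have to show whether it is any improvement. Take each vial as one replicate for film and mitoses. Also compare survival, egg laying and the mitotic counts from film-free mated vials between recipes.

Use the stronger food for both groups if it reduces film and virgin mitoses without side effects. If film stays or the flies are affected, try ordinary food renewed every one or two days and look again. Build the thesis figure from a run in which both groups stayed free of film.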